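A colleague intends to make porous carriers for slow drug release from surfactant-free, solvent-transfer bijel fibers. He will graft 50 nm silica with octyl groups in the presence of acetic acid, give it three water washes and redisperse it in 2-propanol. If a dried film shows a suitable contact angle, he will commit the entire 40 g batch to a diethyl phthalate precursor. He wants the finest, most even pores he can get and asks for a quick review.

Washing, checking a contact angle and moving on is the customary routine, but it can pass particles that make poor fibers. Dodecyl-grafted 20–30 nm silica prepared with acetic acid is still near pH 3 after three washes. At 13% grafting, it then yields pores of up to roughly 10 µm, compared with less than 1 µm after adjustment to pH 8. Dried films give nearly the same angle either way.

With his larger particles and shorter chains, a similar benefit is something to expect and confirm. He should measure the pH after the last wash. If it is acidic, he should take three small portions, leave one alone and bring the others to pH 7 and pH 8 with 0.1 M NaOH. He must avoid overshooting, since silica dissolves beyond pH 10. Each portion should then be centrifuged and redispersed twice in 2-propanol, extruded identically and imaged by confocal microscopy from core to rim.

I recommend holding the remaining silica in water and treating it like whichever portion gives the finest, most even interior.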